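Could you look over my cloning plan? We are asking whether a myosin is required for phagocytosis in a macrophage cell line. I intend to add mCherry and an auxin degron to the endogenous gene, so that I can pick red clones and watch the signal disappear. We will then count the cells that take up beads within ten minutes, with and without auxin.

Build it with just a linker, a minimal degron and HA. mCherry could weaken the myosin enough that vehicle cells already engulf poorly, leaving auxin nothing to reduce even though degradation works. Select with a separately expressed drug marker, genotype the clones, and follow depletion by HA immunoblot. Small tags aren't guaranteed harmless either, so include the untagged parent, with and without auxin, in the ten-minute bead assay. The tagged line on vehicle should match it before you interpret any lack of an auxin effect.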